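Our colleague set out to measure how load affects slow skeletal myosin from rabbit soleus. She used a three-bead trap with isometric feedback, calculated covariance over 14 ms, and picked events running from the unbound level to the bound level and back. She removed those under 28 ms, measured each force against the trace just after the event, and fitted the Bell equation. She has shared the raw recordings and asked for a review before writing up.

One operation is missing, and it belongs ahead of the 28 ms filter: checking whether successive events are really one attachment. During feedback, covariance can spike for a few milliseconds with the head still bound, and her requirement for a full return does not screen this out.

Each split adds a false detachment. That matters most at high load, where real detachments are rare, so her distance parameter may be too small. For an early fragment, the trace just afterward is also still loaded, and subtracting it pushes the measured force toward zero. She should reprocess as follows.

1. Keep the 14 ms window if it is the shortest that resolves the two states, and fit a pair of Gaussians to each roughly 30-second record.
2. Regenerate all the mean-to-mean candidates, including the short ones, and refine their edges with the least-overlap threshold.
3. Establish a baseline band from the mean and noise of force on the steered motor bead during long unbound periods nearby. Combine neighbors whenever the gap is under 28 ms and force fails to return to that band. If either test fails, leave them apart, since quick rebinding does happen.
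4. Apply the 28 ms dead time to the combined events.
5. Take mean force with the first and last 2 ms excluded. Subtract the baseline following the final detachment, waiting 4 ms or however long her instrument needs to relax.
6. Repeat the Bell fit, using each duration minus 28 ms to account for the cutoff.

The evidence for this correction comes from cardiac myosin, and her preparation may show no interruptions, in which case nothing needs joining. She should plot combined events over the force trace, state the fraction merged, and compare the original fit with fits at several gap limits, as none is established as best. Events near zero force need individual inspection, and a sluggish loop could make two real attachments look continuous.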